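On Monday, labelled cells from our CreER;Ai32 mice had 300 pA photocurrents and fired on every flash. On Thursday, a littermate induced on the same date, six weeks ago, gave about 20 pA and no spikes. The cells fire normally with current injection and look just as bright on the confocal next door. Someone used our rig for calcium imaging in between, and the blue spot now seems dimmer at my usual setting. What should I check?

Most likely the calcium imaging left something attenuating your light path. Normal firing and equally bright labelling argue against a problem with the cells, and the dimmer spot points to the rig. Ask your colleague what they changed, then check in this order:

1. Look for a neutral density filter. These are often added to limit bleaching, and one passing 1 to 10% could explain your drop. Check every slider and wheel.

2. Check the filter cube and any beam combiner. A different excitation filter or dichroic, or a partly seated turret, can discard most of your blue light.

3. Reopen the diaphragms. A closed aperture stop dims the spot, while a closed field stop shrinks it and illuminates less of the cell.

4. Check the LED current limit, control mode and software scaling, since your usual setting may now deliver less current. If manual operation is bright but commanded pulses are dim, the problem is here.

5. Reseat the light guide and collimator if the source was swapped, and look for kinks.

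The quickest way to find the culprit is to put a power meter, set to 470 nm, under your usual objective and watch it as you change one thing at a time. Divide power by spot area: roughly 1 to 10 mW/mm² is a typical working range for ChR2. Without a meter, use a fluorescent slide and the camera at fixed exposure and gain.

Then patch a labelled cell at −70 mV and run an intensity series with Monday's pulse duration. If you can't find the loss immediately, more drive and longer pulses may rescue the day, but record the power for later comparisons. If currents stay tiny with ample measured light, check the pulse waveform with a photodiode, then test another animal.

Once it works, note the power and photograph the slider positions, so you can check the rig in a minute after anyone borrows it.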